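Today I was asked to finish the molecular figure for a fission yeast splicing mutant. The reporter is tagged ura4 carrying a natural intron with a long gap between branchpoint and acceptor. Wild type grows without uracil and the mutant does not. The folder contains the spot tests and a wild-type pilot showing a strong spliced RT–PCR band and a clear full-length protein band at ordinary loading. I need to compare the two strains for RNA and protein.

The usual move is to reuse the plate reporter, which goes wrong when wild type splices enough to grow but too little to give a visible band. Both strains then look nearly blank, and gels need a separate reporter of intermediate strength.

That isn't the case here. The pilot already shows clear wild-type RNA and protein from this very construct, so a decrease has room to show. The long spacing doesn't override that measurement. Folding might bring the sites closer together, but I don't need to settle that to proceed.

I will keep the reporter and skip building a series. I'll grow independent cultures of both strains with uracil, maintaining selection for the plasmid, and harvest them at matched density. RT–PCR will follow the pilot conditions, with controls lacking reverse transcriptase. For the blot, I'll load equal protein, include a loading control and avoid saturated exposures. Then I'll compare spliced RNA and full-length Ura4 directly between the strains and place those panels beside the spot tests.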